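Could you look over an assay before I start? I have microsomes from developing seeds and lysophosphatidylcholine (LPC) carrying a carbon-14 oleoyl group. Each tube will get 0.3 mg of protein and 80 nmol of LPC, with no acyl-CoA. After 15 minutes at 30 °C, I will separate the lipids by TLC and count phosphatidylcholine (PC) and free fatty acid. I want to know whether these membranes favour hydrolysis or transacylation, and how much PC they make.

Reconsider that dose, because excess LPC can switch the main product from PC to fatty acid. First measure the membranes' own LPC per tube, E, by TLC and gas chromatography. Add an amount, A, at or just below E. At safflower's roughly 14 nmol/mg, you would need only 4 nmol. The switching threshold is unknown, so also try 0.5, 2 and 5 times E.

Combine counts in PC and diacylglycerol, its probable product, as T, and compare T with fatty acid counts. Endogenous LPC dilutes your label, so PC formed is approximately T/(2S), where S is stock specific activity multiplied by A/(A + E).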